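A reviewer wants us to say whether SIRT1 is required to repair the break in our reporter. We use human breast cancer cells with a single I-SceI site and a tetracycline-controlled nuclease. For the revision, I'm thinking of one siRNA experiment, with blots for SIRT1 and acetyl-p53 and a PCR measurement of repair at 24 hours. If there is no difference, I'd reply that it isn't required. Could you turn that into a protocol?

A strong SIRT1 knockdown by western can leave substantial chromatin immunoprecipitation (ChIP) signal at an engineered break in human breast cancer cells, with recruitment merely reduced or delayed. Your blots and an unchanged PCR result would therefore leave the reviewer's question open. The essential addition is to follow SIRT1 at the break over time. Use these amounts and timings as starting points.

1. Give 25 nM SIRT1 siRNA or non-target siRNA on days one, two and three, plating enough for six chromatin harvests per arm.
2. Switch on the nuclease on day four with 1 µg/ml tetracycline, and wash it out after 4 hours.
3. Take an uninduced sample, then samples 0, 4, 16, 24 and 48 hours after washout, saving cells for your repair PCR each time. A lone 24-hour harvest could miss recruitment that peaks earlier or later.
4. Fix the rest for 30 minutes in 0.5 mM disuccinimidyl glutarate, followed by 10 minutes in 1% formaldehyde, both at room temperature.
5. Sonicate, and run your SIRT1 and acetyl-p53 K382 blots on an aliquot.
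6. From that same material, perform ChIP near the I-SceI site for SIRT1 and for H4K16ac, the histone mark it removes. Normalize each to input.
7. Set occupancy, acetylation and repair side by side at every time.

You can tell the reviewer that repair does not detectably require SIRT1 when repair is unchanged, the non-target cells recruit it clearly, and the knockdown cells show no recruitment in any sample.

Plan the revision around finding some recruitment left, which would show neither that SIRT1 is needed nor that it is dispensable. On that result, write, "Repair was unchanged after knockdown, but SIRT1 signal persisted at the break, so the requirement remains unresolved." Then ask the editor for time to try a knockout or degron, with the same local measurements.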